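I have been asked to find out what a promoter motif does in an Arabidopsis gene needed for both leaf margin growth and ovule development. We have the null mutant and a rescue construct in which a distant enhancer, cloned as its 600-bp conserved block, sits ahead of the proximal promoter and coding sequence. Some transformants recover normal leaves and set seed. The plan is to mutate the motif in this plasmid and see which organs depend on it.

Before mutating anything, I need to know how well this plasmid rescues. An enhancer cut down to its conserved block may be barely sufficient. Losing a merely helpful motif could then abolish ovule rescue, and I would wrongly call that motif essential.

So I will also clone the block within several kilobases of its native flanks, keeping everything else identical. For each construct, I will divide rescued independent transformants by all transformants scored, separately for leaves and ovules, since good leaves could conceal poor fertility. The motif mutation goes into whichever version comes closest to wild type for both.

If the mutation eliminates both functions, I will retest it with a longer fragment. Should ovules recover there, they can develop without the motif, and the apparent requirement depended on my construct.

The support for this precaution comes from Lotus NIN in hairy roots, so I cannot borrow a fragment size for Arabidopsis. My own length comparison must decide. Any claim of absolute necessity will wait until we edit the native motif.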